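In human cells, cytosolic Cas13 works less well with guides expressed from the usual U6 promoter than with guides from a modified U1 cassette. This includes export-tagged Cas13b, which is routinely paired with U6. With inactive Cas13b, U6 guides shield miRNA sites less well and can fail to block translation, even when the same spacer supports cleavage. A poor result can therefore make a usable target site look unsuitable.

**Why does this happen?**

U6 guides for CasRx stay mostly nuclear even when the protein is cytosolic, whereas U1 yields capped guides that reach the cytosol. Nuclear retention likely limits Cas13b too, although U1 may instead simply supply more intact guide. Switching to U1 helps either way.

**What should I do?**

Express your guide from a U1 cassette, built in this order:

1. Start with the human U1 promoter, about 400 bp.
2. Make the first transcribed nucleotide adenosine.
3. Replace the snRNA body, including stem-loop 4 and the Sm site that directs nuclear re-import, with your spacer and direct repeat. Use a 30-nucleotide spacer for Cas13b or a 23-nucleotide spacer for CasRx.
4. Keep the native downstream region and 3′ box.

Pair it with export-tagged Cas13b or with CasRx lacking any localisation signal, since an export tag weakens CasRx knockdown. To block translation, aim inactive PspCas13b at the start codon.

U1 guides have more variable ends and are scarce without Cas13.

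**How far does this hold?**

In transiently transfected human cell lines, U1 improves reporter knockdown with CasRx and Cas13b and roughly triples reporter editing. It also improves Cas13b knockdown of endogenous KRAS mRNA. Better blocking is established for PspCas13b on reporters. Depending on the target, U6 guides can still repress translation, though less strongly.

**When should I check first?**

Check when moving beyond these conditions, such as to primary cells, stable expression or blocking endogenous mRNAs. Express the same spacer from U1 and U6 at equal doses, each with its own non-targeting control. Measure your intended outcome in replicate, since cleavage does not guarantee blocking. If U1 wins, use it, though this does not identify the cause. If U6 clearly works and matches or beats U1, keep it. If both fail, the comparison is inconclusive, so check the spacer and protein expression.

**When is U6 still right?**

Keep U6 for nuclear targets, such as splicing control with nuclear CasRx, or when a validated guide already does enough. Otherwise, use U1 for cytosolic Cas13.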